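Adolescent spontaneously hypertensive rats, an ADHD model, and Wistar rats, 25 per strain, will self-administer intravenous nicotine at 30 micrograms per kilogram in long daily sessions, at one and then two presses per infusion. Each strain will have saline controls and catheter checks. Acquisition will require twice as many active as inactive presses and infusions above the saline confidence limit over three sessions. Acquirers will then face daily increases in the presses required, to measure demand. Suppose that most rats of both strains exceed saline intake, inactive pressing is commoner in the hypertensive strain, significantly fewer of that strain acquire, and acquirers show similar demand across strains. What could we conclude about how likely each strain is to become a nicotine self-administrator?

What the chambers count is presses on two levers and the infusions delivered. Becoming a self-administrator is a label you add by passing those counts through two rules, so the strain comparison depends on those rules meaning the same thing in both strains.

Blocked catheters could make one strain look uninterested, but your checks address that. General activity could also earn infusions by accident, though each strain's saline controls provide the appropriate baseline. Most rats of both strains exceed it, which suggests nicotine supports responding in both. If that rule is passed at similar rates, the acquisition gap must come mainly from the two-to-one requirement.

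Consider two rats that each make 60 active presses and receive the same nicotine. One makes 15 inactive presses and passes at four to one. The other makes 40 and fails at one and a half to one. Their intake is identical, yet only one has acquired. Spontaneously hypertensive rats are hyperactive, and you are supposing that they press the inactive lever more, so this rule would penalize them for a trait they were chosen to have. Their extra pressing could instead reflect poorer lever discrimination or stimulation by nicotine, but the ratio cannot separate those explanations from weaker reinforcement.

Does similar demand settle it? Only acquirers were tested, so the hypertensive group would be a more heavily filtered subset, possibly missing avid but restless nicotine takers. Their resemblance to Wistar acquirers says little about those excluded. Statistical significance does not help either, since a biased rule can produce a very reliable difference.

You could conclude that fewer hypertensive rats meet your criterion, but I am confident this would not establish that they are less likely to self-administer nicotine. Most of both strains appear to take it, and their relative likelihood remains unresolved. Compare the proportions exceeding their own saline limit, with lever discrimination reported separately, and measure demand in every rat with a working catheter.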